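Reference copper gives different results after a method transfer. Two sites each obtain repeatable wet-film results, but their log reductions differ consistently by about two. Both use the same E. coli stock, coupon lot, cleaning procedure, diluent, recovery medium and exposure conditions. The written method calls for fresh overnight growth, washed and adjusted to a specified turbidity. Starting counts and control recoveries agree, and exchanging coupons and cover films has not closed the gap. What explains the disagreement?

The likeliest explanation is the physiological state of the inoculum, particularly whether it was grown on agar or in broth. "Fresh overnight growth" leaves room for each site to grow its cells consistently but differently. Matching turbidity and counts equalises numbers without equalising copper tolerance, and inert controls would not show the difference.

I'd compare what each site actually does, in this order:

1. One may harvest from agar and the other from broth, or use different growth media. Your wording allows either, and broth-grown E. coli can be substantially harder to kill on wet copper, so I'd suspect broth at the site with the lower reduction. The effect varies between labs, so confirm it with the test below. Specify the format, medium and number of subcultures.
2. Culture age and aeration may differ. Fourteen hours in a static tube and twenty in a shaken flask give different populations. Fix the conditions, for example 18 hours at 37 °C and 200 rpm, with 10 mL in a 50 mL flask.
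3. Washing and holding may differ. Residual broth binds copper and protects cells, while a long wait in diluent changes their tolerance. Specify two washes, the volumes and spin, and use within 30 minutes.

The quickest test is to have one operator prepare inocula by both sites' exact routines and run them side by side, with triplicate coupons on three days. Take several time points, because a modest shift in the lag before killing can produce two logs at a single endpoint. If the gap follows the preparation, swap the growth and washing steps separately to find which matters, then write that into the method.

If both preparations agree, have an operator run the test at the other site with the local one watching. Measure temperature at the coupon, look for drying at the film edges, and time the delay from recovery to plating. Verify neutralisation at both sites, and calculate reductions from the same raw counts, particularly any zero plates.

Ask for each site's bench records or a video before discussing it, since both will honestly say that they follow the method.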